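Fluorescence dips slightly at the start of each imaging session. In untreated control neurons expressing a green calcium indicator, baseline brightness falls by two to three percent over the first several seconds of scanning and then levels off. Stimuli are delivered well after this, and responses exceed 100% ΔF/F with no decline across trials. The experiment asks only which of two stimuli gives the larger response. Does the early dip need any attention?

No, you can carry on as you are. A fall of two to three percent that levels off within seconds is common when scanning starts, and usually reflects reversible photoswitching of the indicator or slight initial bleaching. It is over before your stimuli arrive and is tiny beside stable responses above 100% ΔF/F, so it won't change which stimulus comes out larger.

Just take F0 from the settled period immediately before each stimulus, leaving out the opening seconds, and alternate or randomise stimulus order as usual. There is no need for bleach correction or extra controls.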